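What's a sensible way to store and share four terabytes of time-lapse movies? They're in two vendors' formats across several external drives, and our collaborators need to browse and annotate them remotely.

I'd put the originals on backed-up institutional storage and serve them through OMERO. It reads most vendor formats through Bio-Formats, and collaborators can browse movies, draw regions and add tags or comments in a web browser without downloading everything. Ask your imaging facility or IT team whether they already run it and can provide external accounts, since maintaining the server is the main cost.

First, get everything off the external drives. Copy with rclone or rsync, verify checksums, and preserve file names and folders, because some formats depend on companion files. Keep the originals read-only, with two further copies, one off site. Ask for about 10 TB of working space to allow for derived data and growth, and make a spreadsheet with one row per movie giving the sample, condition, date, pixel size and frame interval.

Before importing everything, try a few movies from each vendor, including the largest. Check that channels, timestamps and scale survive, and have a collaborator annotate one from their own network. Put everyone in a read-annotate group, agree on a short list of tags, and back up the OMERO database as well as the images, because that's where the annotations live.

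If nobody can host it, you can pay for managed OMERO, or convert to OME-Zarr with bioformats2raw and use S3-compatible storage. Zarr streams well into napari or browser viewers and suits heavy computation, but shared annotation takes more setup. Standard cloud storage runs to roughly US$100 a month for 4 TB, and download fees can be substantial. If collaborators only need to flag events, small MP4 previews with burned-in frame numbers and a shared spreadsheet may be enough, with Globus for transferring originals for measurement.

At publication, deposit the relevant movies in the BioImage Archive, which is free. For now, start with any drive holding the only copy of something, and allow about three hours per terabyte, plus verification.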